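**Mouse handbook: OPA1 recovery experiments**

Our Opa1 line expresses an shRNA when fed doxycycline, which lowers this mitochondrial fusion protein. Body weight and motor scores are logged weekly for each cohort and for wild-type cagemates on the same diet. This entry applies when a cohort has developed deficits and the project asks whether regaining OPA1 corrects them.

1. Maintain doxycycline in both main groups. Stopping also lifts a mitochondrial stress that may affect only deficient mice, which neither wild-type controls nor genotype × withdrawal tests exclude.
2. Titrate an AAV encoding shRNA-resistant OPA1 to approximately normal expression, because excess can be toxic.
3. Assign this or empty vector at random. Their difference estimates the protein's contribution.
4. Take a third group off doxycycline to compare overall reversibility.
5. Check drug sensitivity by dosing mice made OPA1-deficient another way, since findings on such sensitivity differ among laboratories.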